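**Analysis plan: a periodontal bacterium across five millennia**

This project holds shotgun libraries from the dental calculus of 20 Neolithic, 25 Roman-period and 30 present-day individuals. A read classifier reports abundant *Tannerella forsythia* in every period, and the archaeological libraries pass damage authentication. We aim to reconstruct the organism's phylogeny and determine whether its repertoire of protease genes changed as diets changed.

Species assignment will precede reference selection. *Candidatus* Tannerella abscondita is frequent in ancient calculus, aligns to *T. forsythia*, and lacks prtH and forsylisin. Direct mapping could therefore turn uneven sampling of two species into apparent gene acquisition.

**Identity.** Each library will be assembled de novo and binned individually. Bins at least 50% complete and under 10% contaminated will be clustered at 95% average nucleotide identity alongside isolate, ancient and modern genomes spanning the genus. Clusters must form clades in universal and species-derived marker trees, independently of genome quality.

**Variants.** Reads will be mapped competitively to representatives of all clusters, yielding one SNP alignment per species. Mixtures will be flagged, and assignments without an assembly will remain provisional.

**Genes.** Frequencies will be compared by period within species, using a uniformly annotated pangenome. Absences will require confirmation from reads, and those of AT-rich genes in ancient libraries will remain uncertain.

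**Interpretation.** Trends that vanish after separation will be attributed to species composition. Remaining candidate gains will be checked against relatives from other hosts.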